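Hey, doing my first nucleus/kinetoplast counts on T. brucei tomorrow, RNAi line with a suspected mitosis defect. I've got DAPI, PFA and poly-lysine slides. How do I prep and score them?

Fix mid-log induced and uninduced cells side by side, and score nuclei (N) and kinetoplasts (K) in at least 200 cells per sample, ideally 300 to 500, on coded slides. Take early time points, because later ones are dominated by secondary defects. Try 0, 8, 16 and 24 hours for bloodstream forms or 0, 24, 48 and 72 for procyclics, with a growth curve alongside.

Spin 1 to 2 million cells at 800 g for 5 to 10 minutes and wash once in PBS, adding glucose and working quickly for bloodstream forms. Resuspend in 50 µl, add an equal volume of 4% PFA and fix for 10 to 15 minutes. Settle them inside a hydrophobic ring on the slide for 20 to 30 minutes in a humid box. Rinse gently, stain with 1 µg/ml DAPI for 5 minutes, rinse and mount in antifade. Check the density before mounting. If few have stuck, leftover serum is the usual culprit, so add a wash.

Image at 63x or 100x with phase or DIC, focusing through each cell because kinetoplasts are easily missed. The kinetoplast divides first, so normal cells go from 1N1K to 1N2K to 2N2K. Expect roughly 70 to 80%, 10 to 20% and 5 to 10% respectively. Count an elongated kinetoplast as one until it has clearly separated, and skip clumps. Tally 0N1K cells (zoids), 1N with more than 2K, 2N1K and multinucleates separately, noting enlarged or stretched nuclei.

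In procyclics, a mitotic block typically gives more 1N2K cells, followed by zoids and 1N1K cells with enlarged nuclei, because cytokinesis carries on. Bloodstream forms usually stop dividing and accumulate kinetoplasts around one large nucleus. A build-up of 2N2K cells with well-separated nuclei points more towards cytokinesis. Include the parental line if you can, since leaky RNAi can make the uninduced control abnormal, and confirm the pattern over three independent inductions.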